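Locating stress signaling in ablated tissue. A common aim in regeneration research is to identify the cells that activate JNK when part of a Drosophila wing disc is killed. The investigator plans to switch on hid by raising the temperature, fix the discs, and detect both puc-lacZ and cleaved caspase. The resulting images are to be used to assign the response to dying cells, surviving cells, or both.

The assignment depends on the length of induction and the time allowed afterward. Immediately after a 6 h pulse, caspases are active but the reporter is largely unaltered. Following 6 h of recovery, both dying and surviving cells express it. Extending the pulse to 16 h, with the same recovery, leaves it mainly in survivors. Overnight ablation by itself thus invites the mistaken conclusion that dying cells never respond. The reasons for these differences remain unresolved.

The customary schedule should therefore be run beside a brief induction with recovery. For ptc-Gal4 with Gal80ts, larvae grown at 18 °C receive 6 h at 30 °C and then 6 h at 18 °C. This kills fewer cells and is effective, although not necessarily optimal. Include discs fixed at the end of the pulse and identically shifted discs without hid, and outline the driver domain with GFP.

Where the schedules label different populations, perform a time course and report every pattern with its timing. Where they agree, retain the customary schedule and limit the conclusion to the sampled times.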